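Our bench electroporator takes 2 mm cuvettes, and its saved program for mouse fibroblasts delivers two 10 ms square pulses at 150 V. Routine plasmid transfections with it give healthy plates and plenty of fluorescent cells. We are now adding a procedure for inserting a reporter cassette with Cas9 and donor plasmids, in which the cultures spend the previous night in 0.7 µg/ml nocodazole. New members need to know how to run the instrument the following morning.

Reusing the saved program is customary, but overnight nocodazole can make that pulse lethal to most fibroblasts.

1. Harvest after 15 hours, because longer arrest costs survival.
2. Start at 125 V. This gives 625 V/cm, like 250 V instead of 300 V across 4 mm, and should spare most cells.
3. Consider replacing pretreatment, which helps knock-in little, with 70 µg/ml nocodazole in the cuvette at 150 V. Apparent knock-in may roughly quadruple.
4. Check neighboring voltages and a DMSO control, because support comes from one reporter system and other labs' results are mixed.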